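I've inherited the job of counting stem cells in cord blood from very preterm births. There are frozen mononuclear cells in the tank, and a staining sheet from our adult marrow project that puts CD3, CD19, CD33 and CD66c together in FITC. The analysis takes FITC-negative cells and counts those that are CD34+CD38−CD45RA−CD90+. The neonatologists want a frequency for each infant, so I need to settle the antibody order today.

That FITC pool worries me. In second-trimester fetal liver, CD66c and CD33 cover much of the CD34+ population, so I can't assume they label only committed cells here. Whether preterm cord blood behaves similarly needs measuring. I'll order the lineage antibodies in separate colors, set thresholds with cord blood fluorescence-minus-one controls, and gate phenotypic stem cells before excluding anything. Then I'll calculate what fraction each antibody would remove per infant. CD66c and CD33 return to the pool only if that loss is negligible. Otherwise I'd be undercounting the cells we want.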